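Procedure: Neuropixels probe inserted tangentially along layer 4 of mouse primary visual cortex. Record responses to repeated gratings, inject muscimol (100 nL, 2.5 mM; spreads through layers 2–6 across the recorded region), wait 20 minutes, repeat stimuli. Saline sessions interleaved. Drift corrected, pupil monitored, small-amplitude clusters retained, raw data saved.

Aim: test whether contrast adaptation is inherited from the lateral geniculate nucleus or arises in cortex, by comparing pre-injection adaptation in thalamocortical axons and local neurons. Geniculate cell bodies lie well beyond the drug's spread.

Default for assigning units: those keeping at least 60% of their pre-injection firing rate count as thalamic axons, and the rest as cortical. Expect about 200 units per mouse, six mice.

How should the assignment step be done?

The logic is that muscimol silences local cell bodies while axons from distant ones keep firing. For a 60% cutoff to work, I need cortical cells to fall well below it and geniculate cells to carry on roughly as before.

The first looks reasonable, since the drug covers the recorded region. Drift and arousal could mimic a rate drop, but I have correction, pupil and saline sessions for those. Small axonal spikes are being retained.

The second needs more thought. Geniculate cell bodies escape the drug, but their inputs don't all escape it. Muscimol reaches layer 6, which feeds back to the very geniculate region supplying these axons, exciting it directly and inhibiting it through the reticular nucleus. Removing that could raise some relay cells' rates and lower others'. A real thalamic axon could fall to 40% and be labelled cortical, and saline wouldn't reveal it. Some labs see drops like that and others don't, so I can't count on either outcome.

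Does comparing only pre-injection responses rescue me? It keeps the adaptation measurements clean, but the labels still come from after injection. My thalamic group would favour cells least dependent on feedback, which may adapt differently, and the rest would contaminate the cortical group. That could create or hide the difference I'm testing, and 1,200 units won't average away a bias.

I need evidence that doesn't depend on geniculate rates holding steady. The raw data provide it: axons should show brief, small, often triphasic spikes, sometimes propagating across channels, unlike a localized somatic waveform. Width alone would confuse them with fast-spiking interneurons. Muscimol still helps, because directly inhibited cells should go nearly silent, so even reduced stimulus-locked firing favours an axon.

I'll drop the 60% rule and classify by pre-injection multichannel waveform, blind to adaptation, with muscimol as corroboration. Axonal waveforms with persisting visual responses count as putative thalamic, and somatic waveforms with near-complete silencing count as cortical. Conflicting units stay unassigned, and I'll check whether placing them in either group changes the conclusion.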